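"Still in the pellet, so inside an organelle" is an easy misreading of malaria parasite extractions. A drug allows detergent to release the cytosol, but a dose sufficient for the standard marker can leave other cytosolic proteins behind, for unknown reasons.

Lung imaging has a similar trap. Mice with an inflammation reporter stain vividly after endotoxin, yet can show nothing after carbon particles that also inflame the lung, probably because staining misses mild activation. In each case, a control that responds readily makes a difference of degree look absolute.

**Worked case**

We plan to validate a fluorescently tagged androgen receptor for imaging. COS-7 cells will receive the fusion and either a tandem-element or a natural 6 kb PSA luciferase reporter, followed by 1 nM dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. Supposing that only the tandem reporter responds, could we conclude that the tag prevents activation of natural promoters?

The tandem reporter, like the easily released marker or the endotoxin lung, certifies only the easy response. PSA may simply be below threshold, in which case we would discard a sound fusion.

Even with untagged receptor, PSA in these cells can give just one- to twofold induction at 1 nM, then roughly twentyfold at 10 nM. Tandem elements respond well at either dose. The hormone requirement depends on the promoter and can far exceed what affinity suggests, although this pattern is not consistent across laboratories.

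Check it by comparing tagged and untagged receptors on both reporters, with vehicle and 1, 3, 10, 30 and 100 nM DHT. Normalize to receptor protein. Blame the tag only if the fusion falls short at doses where untagged receptor clearly induces PSA.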